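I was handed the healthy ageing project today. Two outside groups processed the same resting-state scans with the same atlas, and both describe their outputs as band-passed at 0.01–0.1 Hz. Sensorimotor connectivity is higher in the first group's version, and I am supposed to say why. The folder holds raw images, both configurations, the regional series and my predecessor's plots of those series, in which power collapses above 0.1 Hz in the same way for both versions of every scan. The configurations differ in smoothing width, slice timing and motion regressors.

I should go straight to testing the three documented differences, one at a time.

I would hold off if the word "band-passed" were my only evidence. A supplied file can carry that label without having been filtered, as ABIDE's NIAK series do, and then an apparent pipeline effect is partly a filter effect. That calls for comparing each pipeline's variants and spectra and seeing how much of the gap survives a common filter. Here, though, the plots come from the delivered series and show the same upper cutoff. Drift removal would not produce that. Both filters ran and they match, so I have nothing to repair.

First I need a baseline. I will transform the correlations with z = arctanh(r), average within each network and take the difference between versions for each participant. The mean difference and its confidence interval define what I am explaining.

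Next I will calculate mean within-network minus mean between-network correlation for both versions. The shared atlas makes those contrasts comparable. A value close to zero would send me to check region order and alignment.

Then come the reruns. Smoothing goes first, since a wider kernel mixes signal between neighbouring regions. I will run the first group's configuration with the second group's kernel and leave everything else alone. After restoring the kernel, I will swap the motion regressors, and then do the same for slice timing. Each time, the baseline gap minus the new gap estimates what that setting contributes.

Those contributions need not add up, so I will also swap all three together. If a gap persists, I will look at how registration and any scrubbing were implemented. My write-up will give measured contributions for the settings I changed and mark everything else as untested.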